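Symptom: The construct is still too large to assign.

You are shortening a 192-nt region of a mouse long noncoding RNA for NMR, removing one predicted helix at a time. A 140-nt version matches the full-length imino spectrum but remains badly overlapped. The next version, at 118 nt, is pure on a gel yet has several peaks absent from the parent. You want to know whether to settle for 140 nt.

Likely cause: The cut probably left part of a helix free to pair elsewhere. Deeper cuts may remove that strand and restore native folding, so 140 nt need not be the limit.

Remedy: Set the predicted boundaries aside. Shorten the parent from both ends in 10-nt increments, going well below 118 nt, then cross the primers to cut the two ends unequally. Compare all imino spectra under identical conditions. Distrust any new peak, and require all core peaks, provisionally those that shorter fragments still show at their parent positions.

Where one fragment has extra peaks and its shorter neighbour has missing ones, make every intervening length with one end fixed. A single nucleotide can decide the fold, so coarser steps may skip the only good construct. Then try trimming the opposite end.

Verification: Check the shortest clean fragment against the parent by imino NOESY and, if possible, by activity.

Limits: Experience with this behaviour is narrow, and a single-domain RNA may have no separable core.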